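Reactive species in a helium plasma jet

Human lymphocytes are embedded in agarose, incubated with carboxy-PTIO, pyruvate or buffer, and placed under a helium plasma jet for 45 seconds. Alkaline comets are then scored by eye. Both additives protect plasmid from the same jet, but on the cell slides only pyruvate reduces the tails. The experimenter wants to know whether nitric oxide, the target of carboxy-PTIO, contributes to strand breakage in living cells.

Test every scavenger on unexposed lymphocytes before interpreting the exposed slides. A compound that protects plasmid can itself damage DNA in cells, which have metabolism, membranes and nucleases. Half an hour in carboxy-PTIO at 37 °C can give a visual damage score of about 60%, which plasma leaves unchanged. Among exposed slides alone, this looks like failure to protect. The figure rests on one laboratory's lymphocytes, the mechanism is unknown, and the compound appears harmless or protective in some other cells and assays, so check your own system.

1. Incubate unexposed cells with each scavenger and each solvent, matching the experiment's concentration, embedding, time and temperature. Include buffer and a positive control such as hydrogen peroxide.
2. If damage exceeds buffer by more than replicate variation, reduce the concentration or incubation time and confirm that plasmid is still protected. Replace any scavenger that has no harmless, effective condition.
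3. Run scavenger and matched vehicle at zero and several exposure times, staying below the scoring ceiling, in at least three independent experiments.
4. Plot raw scores. A high, flat curve indicates reagent damage, while a normal start and shallower rise indicate protection. A curve that tracks the vehicle from zero indicates no protection, and only this justifies investigating uptake, depletion or an uninvolved target.
5. If baselines are low and similar, calculate protection as 1 − (S − S₀)/(V − V₀). S and V are exposed scores with scavenger and vehicle, and S₀ and V₀ are their unexposed scores. Never apply this to a toxic scavenger, whose flat curve would score as complete protection.
6. Confirm the attribution with an unrelated scavenger or a direct measurement, because most scavengers have several targets.

While the scavenger-only control is missing or high, report nitric oxide's cellular role as undetermined, name reagent damage as a possible or observed confounder, and limit the plasmid conclusion to naked DNA.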